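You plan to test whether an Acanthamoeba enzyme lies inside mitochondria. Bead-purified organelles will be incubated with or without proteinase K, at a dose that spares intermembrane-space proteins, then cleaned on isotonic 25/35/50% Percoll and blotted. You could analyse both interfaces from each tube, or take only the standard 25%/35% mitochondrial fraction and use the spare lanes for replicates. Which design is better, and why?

Model answer: The obvious concern, that protease will get inside and destroy the enzyme, is met by a dose that leaves intermembrane-space proteins protected.

The harder problem is that two samples with differently treated surfaces are assumed to have the same buoyancy. A particle's position reflects both its own composition and that of its passengers. A treatment that dislodges passengers can move it out of a fixed collection window, so that relocation looks like destruction.

In this experiment the passengers are probably light membranes from other organelles, attached through proteins. If digestion sends the mitochondria elsewhere, the enzyme will fade from the standard fraction even when it is fully protected. The investigator could then wrongly assign an internal enzyme to the outer surface, and replicates would only repeat the error.

Analysing both interfaces is better, because proteinase K moves intact Acanthamoeba mitochondria from 25%/35% down to 35%/50%. Spin the paired gradients at about 42,000 g for an hour, and recover about 2 mL from each interface by side puncture. Dilute each with 12 mL of isotonic buffer and pellet at 15,000 g for 10 minutes. Blot for the enzyme alongside matrix, intermembrane-space and surface markers. Judge protection by the ratio of enzyme to matrix marker, comparing the treated tube's lower band with the control's upper band.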